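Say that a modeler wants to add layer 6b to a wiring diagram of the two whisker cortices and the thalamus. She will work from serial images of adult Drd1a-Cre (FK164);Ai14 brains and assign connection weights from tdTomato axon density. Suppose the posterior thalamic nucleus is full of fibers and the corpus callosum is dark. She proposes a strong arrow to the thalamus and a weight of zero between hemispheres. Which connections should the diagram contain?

Start with what puts an axon in an image. It must exist, it must carry label, and the imaging must pick that label up. A visible fiber meets all three conditions, so the thalamic arrow stands.

A dark region tells us only that at least one condition failed. To blame the first, we need assurance about the other two for the axons in question. The thalamus supplies that assurance only for axons in the thalamus. Indeed, in this line Cre-dependent viral GFP shows callosal fibers where Ai14 shows none. A zero therefore needs a second way of looking, and its requirements give us the steps.

1. Label on the far side must have an unambiguous origin. Inject just one hemisphere of Cre;Ai14 mice, slowly delivering 200 nL of AAV2-CAG-Flex-ArchT-GFP at a titer you choose. Wait five minutes before withdrawal.
2. Only infected cells can contribute axons. Sample several areas and include large, strongly expressing injections. Somatosensory injections reveal callosal trajectories in only some brains, so use several mice, and add motor injections, which show them clearly.
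3. Each arrow needs a known source. Record any spread into neighboring areas or Cre-positive layer 6a cells.
4. The label needs time to appear. Allow three to four weeks, perfuse with 4% formaldehyde, and postfix for 24 hours.
5. Axons traverse many planes. Image serially, for example by two-photon tomography at 910 nm, with 1 μm pixels and 50 μm between planes.
6. Branches can be visible when their crossing is not. Search both the callosum and the opposite cortex, beginning at the mirror position.
7. Infection of unintended cells could create a false arrow. Require tdTomato in the GFP cell bodies and a blank, identically injected Cre-negative littermate. Failing that, reduce the dose and repeat.

Draw an arrow between the whisker cortices if specific labeling connects them. If none appears, annotate that connection as "not detected," with the areas and injection sizes.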